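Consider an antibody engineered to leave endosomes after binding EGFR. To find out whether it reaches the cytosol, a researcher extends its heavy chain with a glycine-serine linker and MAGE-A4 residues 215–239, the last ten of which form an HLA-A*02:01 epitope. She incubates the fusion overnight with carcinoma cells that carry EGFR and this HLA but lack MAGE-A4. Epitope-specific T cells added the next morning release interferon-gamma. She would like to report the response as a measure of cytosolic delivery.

An epitope whose C-terminus is already finished can load surface MHC-I without entering the cell, even while its N-terminal end remains attached to an antibody. A fusion ending at residue 239 could therefore owe most of its signal to loading from the medium. Presentation becomes evidence of cytosolic delivery when the proteasome has to make the C-terminal cut. Controls can expose the background, but removing it takes a new construct.

First, keep about 15 native residues upstream, because an epitope joined directly to the linker may not be presented.

Second, and most important, continue the native sequence for 13–16 residues past the epitope, here to a position between 252 and 255. One extra residue is enough to block surface loading, but tails of one to six also prevent presentation after uptake, probably because the proteasome removes them poorly. Treat seven as the minimum.

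Third, screen several tail lengths. Incubate cells with each fusion for 3 hours at 4 °C, where uptake stops, and separately for 18 hours at 37 °C. Start at 0.2–1 µM for T cell assays, or near 4 µM for peptide–MHC antibody staining. Keep the strongest construct that is positive warm and negative cold.

Fourth, verify the route. Expect only background from the same peptide on an escape-deficient antibody, and from the active fusion on EGFR-negative cells bearing HLA-A*02:01. Knocking out the peptide transporter TAP should substantially reduce presentation. Inhibiting the proteasome, ERAP1, or ER-to-Golgi transport should nearly abolish activation while sparing the response to pulsed minimal peptide. Partial inhibition suggests mixed routes. Read inhibitor experiments by interferon-gamma, since drug toxicity confounds lysis.

These lengths rest on one epitope and one antibody platform, the upstream length is not optimized, and the mechanisms are inferred, so let your screen decide. The concern applies chiefly to measuring delivery in culture, and a tail may make little difference to tumor control in mice.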